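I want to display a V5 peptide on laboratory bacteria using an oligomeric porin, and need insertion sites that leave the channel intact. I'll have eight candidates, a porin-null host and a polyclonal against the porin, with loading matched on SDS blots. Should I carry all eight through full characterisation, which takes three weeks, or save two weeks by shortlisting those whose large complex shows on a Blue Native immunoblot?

Best answer: People will warn you about uneven expression, but your matched loading covers that.

Your shortcut rejects candidates because something fails to bind them, and binding also fails when a target is merely obstructed. In lipid overlay assays, adding blocking protein first can erase a real interaction, possibly by smothering the lipid. For you the obstruction might be neighbouring subunits, which SDS removes, so those blots offer no reassurance. You could throw away a good display site.

Keep all eight. A polyclonal can show just a smaller species even when the tagged porin forms its full complex. Run twin native blots with the polyclonal and anti-V5, titrating each afresh, since native blots may need far more antibody. Anti-V5 can draw a blank as well, so test whether each construct restores uptake in your null host, and don't reject one that does over a missing band.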